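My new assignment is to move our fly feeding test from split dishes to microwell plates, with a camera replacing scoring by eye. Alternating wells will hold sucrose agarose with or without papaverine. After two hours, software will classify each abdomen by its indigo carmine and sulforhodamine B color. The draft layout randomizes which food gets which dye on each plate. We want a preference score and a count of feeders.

The camera still depends on visible dye, and papaverine can dim indigo carmine over time. Blue papaverine meals could go undetected, inflating avoidance and lowering my feeder count. Randomizing would expose about half my plates to that error.

I will therefore shuffle only well positions. Papaverine always gets sulforhodamine B, and plain sucrose always gets indigo carmine. Separate plates with sucrose in both colors will measure dye bias. Since the fading has only been described qualitatively, I will also photograph blue wells with and without papaverine before and after a full run.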